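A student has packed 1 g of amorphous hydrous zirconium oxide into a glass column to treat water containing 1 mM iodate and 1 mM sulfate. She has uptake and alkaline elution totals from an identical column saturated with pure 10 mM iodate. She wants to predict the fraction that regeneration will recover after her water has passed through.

The usual calculation carries over the pure-solution residue, wrongly treating it as a property of the oxide. Since bound iodate is either released or retained, recovery equals 1 − retained/bound. Both terms change with the feed. Diluting the iodate and adding sulfate cuts binding severalfold and nearly eliminates retention, perhaps because sulfate blocks the irreversible sites. A borrowed fraction therefore understates recovery, and a borrowed amount per gram can predict almost none. She should expect nearly all of it back.

To check, she should load the fresh column with her actual water, at its own pH, until effluent concentration C settles at feed concentration C₀. Summing over fraction volumes ΔV gives bound = Σ(C₀ − C)ΔV, negative terms included. She then rinses briefly, strips to completion with 0.1 M NaOH, and calculates released/bound, confirming any deficit by measuring iodine on the solid. After rinsing and passing 0.1 M HCl until inlet and outlet pH agree, she repeats for several cycles. The first may recover less and is reported separately.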